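In C. elegans larvae expressing Arabidopsis TIR1 throughout the soma, the auxins IAA and K-NAA can give different phenotypes for the same target. TIR1 triggers destruction of degron-tagged proteins when auxin is added. At 4 mM, depleting NHR-25 arrests most larvae on IAA but none on K-NAA, although adults have abnormal gonads on both. Testing only K-NAA would therefore miss the arrest.

Neither auxin is always stronger. DAF-15 depletion arrests larvae one stage earlier on IAA, whereas NHR-23 depletion arrests them on both but kills some only on K-NAA. Loss of a fluorescent tag may not predict the outcome. At 1 mM, K-NAA clears NHR-25 from vulval precursor cells and the skin's seam cells at least as fast as IAA.

Why the phenotypes differ is unknown. The auxins may deplete NHR-25 differently in whichever cells cause the arrest. IAA's solvent, ethanol, causes no defects alone, and neither auxin causes them without a tagged target.

Before accepting a negative, weak or stage-specific result, compare both auxins. This catches defects that one misses, though it isn't established that it catches them all.

1. Split synchronized eggs or first-stage larvae across plates with 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. A 400 mM IAA stock gives 1% ethanol. The 4 mM dose is workable, but is not known to be best for larval arrest.
2. Run the TIR1-only parent on all four to check toxicity.
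3. Follow at least 100 animals per condition for four days, scoring arrest, stage and adult gonads.
4. Allow at least two hours on auxin before judging fluorescence loss, because some TIR1 constructs need that long.

If both auxins give the same defect with healthy controls, use either for that strain and trait. If they differ, repeat on fresh plates and report each result. If both are negative, check depletion at the same dose and stage. Remaining signal makes the negative inconclusive. If the signal is gone, undetectable protein could still suffice, so try a null allele before calling the protein dispensable.

Whether phenotypes also differ for other targets, tissue-specific TIR1, lower doses, liquid culture, or depletion in embryos or adults isn't established. Run the same comparison there before trusting a negative, switching auxins or pooling their data.

One auxin is enough to confirm that TIR1 is active, since both clear degron-tagged GFP equally in vulval precursor cells. It is also enough when you only ask whether a protein is needed and already see a clear, reproducible defect with healthy controls. Otherwise, test both.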